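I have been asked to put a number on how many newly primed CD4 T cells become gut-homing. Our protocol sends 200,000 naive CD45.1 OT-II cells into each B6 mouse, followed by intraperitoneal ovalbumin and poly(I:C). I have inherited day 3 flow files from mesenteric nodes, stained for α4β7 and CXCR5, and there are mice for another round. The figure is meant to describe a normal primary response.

A normal response starts from far fewer precursors, so transfer size is my first concern. My instinct says that crowded cells compete for dendritic cells, divide less and make less α4β7, which would make our number conservative. In this system that is backwards. Transferring 50,000 to 200,000 cells raises the day 3 α4β7+ fraction above what 5,000 gives, and the gap closes by day 5.

The existing files cannot tell me the size of that excess. I will immunize recipients of 5,000, 50,000 and 200,000 cells identically and take mesenteric nodes on both days. Day 5 alone would falsely reassure me, and early blood from the lowest dose would hold too few cells.

For each marker and day, I will calculate the high-dose percentage minus the low-dose percentage, with a confidence interval. I expect a positive α4β7 difference that fades, and no detectable CXCR5 difference. The figure should use the smallest dose that gives enough events, and I will label the inherited α4β7 values as dose-dependent.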